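What does an implant do when it carries no drug? In rat spinal surgery, a collagen sponge wetted only with buffer recruits macrophages to neighbouring nerves. Since drug and control animals both receive it, this response cancels out between them and is easily attributed to the operation. Only animals given surgery alone expose it.

A chemical placebo can be equally busy. CLR03, used as the inert partner of the inhibitor CLR01, harms serum-starved fibroblasts at high concentrations. Both compounds then depress the assay signal, one through toxicity, and a specific inhibitor appears nonspecific. A fair comparison requires lower doses.

Whatever a control does in common with the treatment is thus invisible in the difference between them. The following case applies this.

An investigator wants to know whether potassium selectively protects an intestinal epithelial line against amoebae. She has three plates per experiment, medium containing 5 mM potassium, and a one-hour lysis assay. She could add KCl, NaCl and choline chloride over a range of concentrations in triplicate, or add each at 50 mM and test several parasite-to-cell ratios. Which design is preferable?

The second design rests entirely on heavily dosed controls, whose own activity could consume the available response. Sodium and choline correspond to the sponge and CLR03. Although the mechanism is unsettled, 50 mM of either can block most killing in this system, with sodium approaching potassium. She could wrongly conclude that the cation scarcely matters.

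The first design is better. Unlike CLR03's toxicity, however, protection by the controls should be measured across its range, because selectivity appears as a displacement between curves. She should use twofold steps from about 1.5 to 50 mM, a no-addition reference, and a potassium sulfate series at half the molarity. Parasite-free wells supply the background for each dose and identify any injurious doses to exclude. She then divides each control's half-inhibitory concentration by that of KCl, expecting roughly three for sodium. Ratios reliably above one support selectivity when the sulfate matches KCl per potassium ion.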